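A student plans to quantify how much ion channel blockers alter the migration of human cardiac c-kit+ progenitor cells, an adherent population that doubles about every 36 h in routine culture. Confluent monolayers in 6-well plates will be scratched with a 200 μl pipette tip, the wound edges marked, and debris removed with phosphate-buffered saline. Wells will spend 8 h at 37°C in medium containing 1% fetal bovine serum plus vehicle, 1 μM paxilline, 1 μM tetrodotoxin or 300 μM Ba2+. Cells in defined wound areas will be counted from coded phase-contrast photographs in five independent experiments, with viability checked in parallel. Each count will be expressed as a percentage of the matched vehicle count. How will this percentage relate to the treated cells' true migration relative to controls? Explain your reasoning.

A scratch assay clears a strip of a confluent monolayer, and cells at the edges crawl into it. With the original edges marked and loose cells washed away, any cell later found in the strip has either migrated there or been born from one that did. Dividing by the matched vehicle count removes much of the variation in motility between experiments.

Division could distort this ratio if it supplied a large share of the counted cells and a blocker changed its rate. With a 36 h doubling time, however, 8 h allows an increase of only 2^(8/36), or about 17%. Even if controls divided at that full rate and a drug stopped division completely, unchanged migration would read as about 86% of vehicle. That is a generous limit, because these cells start from confluence, sit in only 1% serum, and spend just part of the 8 h inside the wound. A realistic difference in proliferation would shift the result by roughly a few percentage points, within the ordinary scatter of a scratch assay.

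The percentage will therefore closely approximate the treated cells' true migration relative to controls. With viability maintained, a count of 60% of vehicle means that migration into the wound fell by about 40%, while a count near 100% means that the blocker had little effect. The student can report each treatment as relative migration, with its mean and confidence interval across the five experiments.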